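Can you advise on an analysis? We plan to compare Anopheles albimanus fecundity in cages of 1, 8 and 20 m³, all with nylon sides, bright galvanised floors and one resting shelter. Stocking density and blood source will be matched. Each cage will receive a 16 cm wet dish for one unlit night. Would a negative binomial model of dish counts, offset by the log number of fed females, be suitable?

The model has no way to see that your collector's share of the floor shrinks as the treatment increases. If subjects can mistake the surrounding area for the collector, recovery may decline along the very gradient under study, producing a convincing trend with no change in output.

Here, larger cages offer more shiny metal around the same dish. You could conclude that space depresses fecundity when it only scatters the eggs. Anopheles gambiae often lays on such floors in large dark cages, probably because they resemble water. Whether albimanus does so needs checking.

For gambiae, the answer is to put the dish near the shelter and keep a dim light on it until morning. Validate that in your species before the main experiment. At each cage size, alternate darkness with a faint, cool lamp aimed at the dish, limiting spill onto the metal. Count eggs in marked floor patches cleaned the evening before, and scale them to the floor area. Dish eggs divided by dish plus floor eggs gives your capture fraction. Your model is reasonable for dish counts if that fraction is high and similar across sizes. If it drops in the big dark cages and the lamp restores it, light the dishes in all cages throughout every collection night.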